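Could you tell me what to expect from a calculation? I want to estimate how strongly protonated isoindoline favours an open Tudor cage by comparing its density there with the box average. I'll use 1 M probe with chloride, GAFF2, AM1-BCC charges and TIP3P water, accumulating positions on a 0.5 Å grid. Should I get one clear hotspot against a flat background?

Your calculation treats everything in a concentrated solution as available to bind. When molecules can cling to things, including each other, that bookkeeping often overstates the useful supply. Nanopore sensing has a similar pattern: too much of a greasy cyclic peptide yields fewer readable events because blockades fail to clear, possibly through aromatic sticking.

For you, the box average would count clustered probes as though they were free. Expect a lumpy background, and a cage preference that may be understated because the clusters compete for probes. You could end up dismissing a good site as weak.

The particular fact you need is that protonated isoindoline π-stacks at this concentration in GAFF2/TIP3P, even though every molecule is a cation. Confirm it in a short run, where it should appear as enduring stacks and a ring-centre radial distribution peak around 3.5–6 Å. Then attach an uncharged dummy site to each ring centre, with a mutual Lennard-Jones potential of Rmin = 12 Å and ε = 0.0001 kcal/mol, and zero terms with all other atoms. This can also stop two probes from sharing the cage, so interpret the hotspot accordingly. Build your grid only from frames after mixing, when the radial distribution flattens near one.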